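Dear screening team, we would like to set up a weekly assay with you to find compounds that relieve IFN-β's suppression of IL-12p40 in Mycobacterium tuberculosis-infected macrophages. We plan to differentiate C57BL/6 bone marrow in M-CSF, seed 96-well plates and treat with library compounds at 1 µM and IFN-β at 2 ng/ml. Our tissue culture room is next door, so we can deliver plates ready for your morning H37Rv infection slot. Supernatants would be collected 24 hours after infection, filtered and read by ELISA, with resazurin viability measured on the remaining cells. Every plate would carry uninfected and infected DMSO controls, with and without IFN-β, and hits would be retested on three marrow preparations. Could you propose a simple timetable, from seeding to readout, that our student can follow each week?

Before filling in the calendar, let's track what is in each well. Transport from next door should cause little cooling or pH drift. A 24-hour collection suits IL-12p40 accumulation, filtration losses should be similar across wells, and resazurin is added after sampling, so it cannot disturb the ELISA. The controls on each plate will show whether 2 ng/ml IFN-β gives enough suppression.

The order of additions matters more. IFN-β activates its receptor pathway within minutes, so if it arrives before a compound has entered cells and acted, we could miss a real inhibitor. Preparing treated plates the previous evening would also turn this into a test of prolonged interferon priming. We want compounds to have a short head start on the morning of infection.

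Then we should consider what happens after handover. Many H37Rv infection routines replace the medium or wash away extracellular bacteria after a few hours. Either would remove both compound and IFN-β from our prepared plates. Interferon-induced suppression could persist while reversible inhibitors wash out, leaving convincing controls but few hits. For a secreted cytokine readout, we can leave the bacteria in.

I suggest we start marrow in M-CSF on the preceding Monday, feed it on Thursday or Friday, and seed on Monday, day seven, in antibiotic-free medium. On Tuesday, the student adds compounds or DMSO at 08:00, adds IFN-β at 09:00 and delivers plates for infection at 10:00. On Wednesday at 10:00, we collect and filter supernatants under the approved containment procedure, run resazurin inside containment and coat ELISA plates. Thursday is for the ELISA, and Friday is for analysis and choosing retests, with fresh marrow started every Monday. Our two precautions are to give compounds that hour before IFN-β, and to add bacteria in a small volume without any wash or medium change, keeping final concentrations at 1 µM and 2 ng/ml. I am fairly confident this controls the main risks of missing real hits.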